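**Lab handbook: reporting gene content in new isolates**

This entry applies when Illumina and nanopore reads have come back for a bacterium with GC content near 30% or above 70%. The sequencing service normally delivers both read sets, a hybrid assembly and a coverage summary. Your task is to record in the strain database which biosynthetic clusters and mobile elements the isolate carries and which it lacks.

A quick search of the delivered assembly can label real clusters absent, because short-read-first hybrids inherit Illumina gaps even at high depth.

1. **Assemble the long reads by themselves.** This matters most, because it bypasses those gaps. Subsample to confirm a plateau, as GC-rich genomes may need around 70×.
2. **Polish with short reads.** Indels disrupt gene prediction, although R10.4 data at 40× or more gain little.
3. **Align the assemblies.** Exclude contaminants and duplicated ends, then compute (long-read length − hybrid length) / hybrid length. Findings differ across labs, and hybrids can be nearly complete at 30–68% GC, so measure your own strain.
4. **Annotate both.** Either can miss something, and small plasmids may survive only in the hybrid. Match clusters by nucleotides, since frameshifts obscure protein matches, and count split clusters once.
5. **Map raw long reads to a known carrier of each missing element.** Coverage throughout shows presence regardless of assembly.
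6. **Enter "absent" only when the long-read assembly and reads agree.** Enter unresolved cases as "not detected in this assembly", naming the method so others can revisit them.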